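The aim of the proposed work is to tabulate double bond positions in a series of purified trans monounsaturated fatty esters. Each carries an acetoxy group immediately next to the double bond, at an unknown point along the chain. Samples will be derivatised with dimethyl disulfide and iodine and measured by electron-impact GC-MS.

We will first establish which products our conditions give. Certain trans allylic acetates scarcely react in a day and, by day four, form chiefly two isomeric mono(methylthio) thioethers with no detectable bis adduct. Treating those as markers of the original bond could put wrong or duplicate entries in the table.

Methyl 8-acetoxy elaidate will serve as the control. It and each unknown will stand for four days at room temperature in 0.1 mL dimethyl disulfide with 0.025 mL of 60 mg/mL iodine in ether. After quenching with 5% sodium thiosulfate, hexane extracts will be injected unhydrolysed.

If the control gives mainly the bis adduct (mass 448), we will read such adducts directly and test their acid stability before any hydrolysis. If thioethers (342) or tris(methylthio) products (436) prevail, we will record only a three-carbon span.

A separate 3.0 mg of every unknown will be hydrogenated over Adams' catalyst in ethanol (10 hours, room temperature), hydrolysed, acetylated and methylated. Its keto and acetoxy products will show which end of the span bore oxygen. For each span, we will tabulate the other two carbons as the double bond.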